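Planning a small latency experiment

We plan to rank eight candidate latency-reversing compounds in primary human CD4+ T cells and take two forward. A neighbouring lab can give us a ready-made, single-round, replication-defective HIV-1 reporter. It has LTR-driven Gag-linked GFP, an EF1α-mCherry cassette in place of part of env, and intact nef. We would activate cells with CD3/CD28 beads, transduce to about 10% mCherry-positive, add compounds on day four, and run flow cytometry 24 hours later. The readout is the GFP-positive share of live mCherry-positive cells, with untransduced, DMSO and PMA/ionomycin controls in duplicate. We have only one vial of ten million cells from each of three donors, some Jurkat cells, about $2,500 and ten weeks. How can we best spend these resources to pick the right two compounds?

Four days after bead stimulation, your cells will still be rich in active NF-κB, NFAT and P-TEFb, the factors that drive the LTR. If many cells stay GFP-negative in that setting, what is keeping them dark? Gag-linked GFP needs Tat for transcription and Rev for RNA export. Both are made by splicing across env, where this reporter carries an extra promoter and gene. That insertion could reduce their supply, creating artificial latency that even a useful compound cannot reverse. Labs have had mixed results with this layout, so treat it as a risk to check.

Keep the donor vials frozen for the first few weeks. Ask your neighbours for the matching construct without the cassette, transfect both into Jurkats, and compare spliced tat/rev RNA by RT-qPCR, normalized to gag. This should cost a few hundred dollars. If the reporter is markedly deficient, obtain a validated one with its cassette downstream of the tat and rev coding exons, even if it lacks Nef. Otherwise keep it.

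Then screen all three donors, letting the cells rest first if background is high, and advance the two compounds with the most consistent gain over DMSO at acceptable viability.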